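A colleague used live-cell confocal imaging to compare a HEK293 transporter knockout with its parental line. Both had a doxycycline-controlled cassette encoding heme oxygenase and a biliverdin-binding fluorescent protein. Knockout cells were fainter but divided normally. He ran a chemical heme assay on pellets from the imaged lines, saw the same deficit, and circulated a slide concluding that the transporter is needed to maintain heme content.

Most people would first repeat the chemical assay without doxycycline. That cannot settle the matter, because basal expression may still supply an enzyme that consumes heme, and the knockout may respond differently from its parent. A deficit can pass imaging, chemistry and inducer withdrawal, yet become an increase in cells lacking the sensor. The slide currently supports a difference only between the reporter lines.

He should thaw both lines from before the cassette was introduced and culture them beside induced and uninduced reporter cells, with one serum lot and one harvest time. For each pair, he should divide knockout heme per total protein by the parental value. Only the cassette-free ratio addresses the transporter alone. Subtracting its logarithm from that of each reporter ratio, with confidence intervals from independent cultures, tests for construct dependence.

Hemochrome and porphyrin fluorescence assays, the latter minus an unheated blank, should agree before he concludes anything. A blot can reveal uninduced oxygenase without proving it responsible. Reversal rests on narrow bacterial evidence, so human cells need this direct check.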